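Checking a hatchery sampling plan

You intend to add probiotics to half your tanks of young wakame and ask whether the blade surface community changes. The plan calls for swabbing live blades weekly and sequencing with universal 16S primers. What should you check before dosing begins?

Check how many reads go to chloroplasts. Washing frozen Saccharina japonica gives less DNA but proportionally fewer host reads than swabbing or grinding, I suspect by sparing cells. Live wakame may differ.

Sequence triplicate swabs and washes. Shake 1.5–5 g in PBS with 1% BFR Peroxyvir (two hours, 25 °C, 180 rpm), remove debris (300 × g, 15 minutes), and pellet the supernatant's bacteria (10,000 × g, 10 minutes, 4 °C). Try QIAamp Fast DNA Stool before GeneJET for both sets, as its tiny Saccharina yields sequence well. Switch if washing reduces the host share and leaves ample bacterial reads.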